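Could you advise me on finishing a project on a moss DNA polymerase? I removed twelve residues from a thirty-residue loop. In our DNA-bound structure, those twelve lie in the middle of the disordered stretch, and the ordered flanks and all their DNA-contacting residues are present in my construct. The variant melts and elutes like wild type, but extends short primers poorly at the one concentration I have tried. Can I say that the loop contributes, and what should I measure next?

Yes, that is the reasonable reading. A loop deletion can mislead when it also takes out an ordered boundary residue that holds the substrate, as can happen with endpoints copied from a homolog. Your cut lies wholly within the disordered region and leaves those contacts in place. There is no missing hinge residue to restore, so go ahead with the ordinary comparison against wild type.

Titrate both proteins over roughly a thousandfold range, keeping the substrate and reaction time fixed. Divide the variant concentration that extends half the primer by the wild-type concentration that does the same, and confirm the ratio with independent preparations. Then measure DNA binding and nucleotide kinetics to learn which step suffers. Your melting and elution data already argue against misfolding.

If the defect holds, report that the loop's body probably contributes to short-primer extension by this enzyme. To narrow it down, mutate any conserved residues within it in groups, because redundancy can hide the effect of single changes. Other activities will need their own assays.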